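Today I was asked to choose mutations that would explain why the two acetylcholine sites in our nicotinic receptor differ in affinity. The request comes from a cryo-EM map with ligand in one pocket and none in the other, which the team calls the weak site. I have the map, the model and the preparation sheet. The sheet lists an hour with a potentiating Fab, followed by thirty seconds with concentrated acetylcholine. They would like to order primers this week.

The Fab had an hour's head start, which makes me doubt that this map ranks affinities. A potentiator can apparently close an unoccupied pocket from far away. Our supposed weak site might bind perfectly well and simply have been shut for those thirty seconds. I would then be mutating residues to explain a mixing schedule.

I need to find out whose lid covers that site. I will list all the Fab's contacts, even the marginal ones, and follow each contacted subunit to its loop C. If one leads to the vacancy, distance from the epitope will not reassure me.

Next I will compare the pockets at one contour in an unsymmetrized map, check side-chain quality, and measure closure against agonist-bound and antagonist-bound references. A closed, well-resolved, empty pocket would fit my suspicion.

Since the mechanism is only thinly supported, I will request matched grids with acetylcholine added first. If both sites fill, the map gives us no basis for these mutants. If the vacancy persists, I will examine competition, negative cooperativity and resolution, and ask for binding measurements. The primers can wait.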